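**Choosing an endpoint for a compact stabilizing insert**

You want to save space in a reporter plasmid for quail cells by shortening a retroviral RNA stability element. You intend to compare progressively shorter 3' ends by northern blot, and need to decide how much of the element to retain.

Each lane reports on one endpoint, so consecutive weak bands cannot rule out a shorter working insert. In chicken cells, one retroviral element weakens over several 3' truncations, then recovers once its flanking hairpin is entirely deleted. Check for this in quail before calling anything essential. Add two or three deeper cuts, one clearing the whole adjacent predicted structure, and blot replicates beside intact and element-free controls. A trimmed core can fail when relocated, so use the shortest active insert at the tested position and retain the flanks anywhere else.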